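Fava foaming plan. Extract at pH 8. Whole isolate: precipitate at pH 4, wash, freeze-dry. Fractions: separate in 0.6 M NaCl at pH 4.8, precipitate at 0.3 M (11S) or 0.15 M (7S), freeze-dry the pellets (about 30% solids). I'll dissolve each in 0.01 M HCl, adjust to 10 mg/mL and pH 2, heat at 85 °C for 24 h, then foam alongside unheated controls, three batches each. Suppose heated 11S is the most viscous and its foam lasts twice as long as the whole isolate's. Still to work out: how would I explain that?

I'll follow the material first, because the fractions leave a salt solution unwashed, while the whole isolate is washed. Freeze-drying removes water and leaves the NaCl behind. At 30% solids, each gram of 11S brings roughly 2.3 mL of 0.3 M liquor, or about 40 mg of salt. At 10 mg/mL that gives roughly 7 mM NaCl, and about half that for 7S.

Could that screen the protein's charge enough to explain the result? Every sample already contains 10 mM HCl, plus the acid needed to titrate the protein to pH 2, so I estimate roughly 20 to 25 mM chloride anyway. Another 7 mM shortens the screening length by only about 10 to 15%. Marked salt effects on acid-heated aggregation usually take several tens of millimolar or more, so this might nudge assembly but is unlikely to double foam life. The salt also displaces only about 4% of the powder's mass.

Next I ask what the protein becomes. A day at 85 °C and pH 2 hydrolyses it, and some peptides assemble into fibrils while others stay free. Since I foam the whole mixture, neither is left behind, but I can't credit everything to fibrils. Peptides probably reach new interfaces fastest, while long aggregates thicken the liquid and reinforce the films. The unheated controls will show how much of the advantage heating created.

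I would explain the result as a real difference in protein composition. Enriched 11S most likely forms longer or more entangled fibrillar aggregates, raising viscosity and slowing drainage and coalescence. In the whole isolate, 11S is diluted by 7S and other material that assembles differently. I'd present slower drainage as the likeliest mechanism, and use thioflavin T with electron or atomic force microscopy before stating that fibrils are responsible.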